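Within a week beside fibroblasts, lung cells derived from stem cells start losing their identity markers. Cells taken from lung tissue need those same fibroblasts. Culturing both identically therefore makes the derived cells look a poorer copy than they are. More generally, equal treatment can hold two candidates at unequal distances from their best.

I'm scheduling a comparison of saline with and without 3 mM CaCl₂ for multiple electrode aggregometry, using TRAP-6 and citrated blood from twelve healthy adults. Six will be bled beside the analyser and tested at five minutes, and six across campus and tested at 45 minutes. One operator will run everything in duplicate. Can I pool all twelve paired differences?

Each pair shares a setting, but a shared setting can still favour one member, and mine changes between groups. The delay acts as the fibroblasts do, with diluents in place of cell types. Opposite differences could cancel, and I'd conclude that the diluent hardly matters.

Calcium helps citrated blood that has rested. At five minutes, however, its TRAP response is about 30% depressed, while plain saline already gives a full and apparently greater response. The reason is unknown. So I won't pool across delays. I'll bring everyone to the analyser, test each sample with both diluents at five and 45 minutes, and log the actual times. Then I'll report a mean paired difference and confidence interval for each delay, and recommend a diluent for each.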